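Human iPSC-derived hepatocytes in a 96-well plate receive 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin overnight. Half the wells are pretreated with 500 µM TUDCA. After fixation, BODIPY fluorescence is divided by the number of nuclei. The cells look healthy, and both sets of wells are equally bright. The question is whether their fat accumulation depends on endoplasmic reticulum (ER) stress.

Consider how the fluorescence arises. Fatty acids alone produce lipid per cell F. Thapsigargin raises this to S, and TUDCA brings it back to R. If TUDCA reverses a fraction q of the stressor's addition, then R = S − q(S − F). The visible decrease is therefore:

(S − R)/S = q × (S − F)/S.

Abundant palmitate makes F large. If F is half of S, even perfect reversal only halves the signal. Heavy loading can also drive q to zero, possibly by overwhelming the chaperone, although that explanation is untested. Equal brightness thus cannot exclude ER stress dependence.

Both factors must be measured across loads. Keep oleate at 25 µM and use 0, 50, 100 and 200 µM palmitate, each with and without thapsigargin, and each of those with and without TUDCA. Calculate the stressor's share, (S − F)/S, and q = (S − R)/(S − F). Since q becomes unstable as S approaches F, confirm rescue at the lowest load that clearly separates them, probably 0 or 50 µM.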